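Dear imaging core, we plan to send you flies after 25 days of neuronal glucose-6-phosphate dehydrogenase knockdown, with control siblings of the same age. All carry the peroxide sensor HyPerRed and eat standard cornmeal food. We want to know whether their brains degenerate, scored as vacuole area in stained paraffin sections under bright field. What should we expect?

Most people would worry that old flies develop vacuoles anyway, but your age-matched siblings cover that.

I also noticed a reporter housed in chronically disturbed cells. A treatment can distort its own measurement, as when sucrose used to release synaptic vesicles also degrades the electrical recording. Weeks of your knockdown can extinguish HyPerRed, probably through redox imbalance, making stressed brains seem low in peroxide. Peroxide imaging would therefore need sensor checks in each genotype at each age, plus a late damage stain.

That error requires the answer to pass through the sensor, however, and a hole in a section looks the same whether HyPerRed glows or not. Expect more vacuolation if the knockdown is effective. Send the flies as planned, and we will score matched sections blind.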